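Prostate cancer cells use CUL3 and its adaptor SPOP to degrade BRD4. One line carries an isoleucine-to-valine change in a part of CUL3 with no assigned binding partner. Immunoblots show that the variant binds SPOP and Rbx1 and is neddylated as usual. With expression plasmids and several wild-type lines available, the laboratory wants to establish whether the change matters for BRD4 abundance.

In a simple steady-state model, substrate abundance is S = p/(b + k), where p is synthesis, b is background decay and k is ligase-driven decay. Treat k as proportional to A × R × T, representing assembled neddylated ligase, substrate recruitment and ubiquitin transfer.

The existing blots constrain only A. Declaring neutrality assumes that R is unchanged, yet even a conservative, distant scaffold substitution can apparently reduce it. That possibility rests on one variant, so test its consequences.

First, smaller k raises S. At matched, nonsaturating expression where wild type clearly lowers BRD4, (S_vector − S_variant)/(S_vector − S_wild-type) runs from one for normal function to zero for none.

Second, BRD4 recovered per SPOP in a pulldown scales roughly with R × S. Rising S can thus conceal falling R. Equalize inputs by brief proteasome inhibition, then compare all three conditions.

Third, removing the ligase multiplies S by 1 + k/b. Deplete CUL3 and SPOP separately and confirm their loss. If wild-type lines accumulate BRD4 and the carrier does not, its k was probably already near zero.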